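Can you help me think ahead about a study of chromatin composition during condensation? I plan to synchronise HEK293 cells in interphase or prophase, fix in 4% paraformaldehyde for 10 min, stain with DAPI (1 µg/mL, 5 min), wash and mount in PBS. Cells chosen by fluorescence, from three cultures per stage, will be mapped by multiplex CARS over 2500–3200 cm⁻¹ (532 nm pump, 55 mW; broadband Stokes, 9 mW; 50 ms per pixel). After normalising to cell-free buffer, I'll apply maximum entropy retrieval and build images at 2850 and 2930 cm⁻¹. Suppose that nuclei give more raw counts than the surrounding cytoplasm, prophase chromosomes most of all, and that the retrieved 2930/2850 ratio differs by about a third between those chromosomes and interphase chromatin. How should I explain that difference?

CARS is detected on the blue side of the pump. With 532 nm, shifts of 2500–3200 cm⁻¹ fall at about 470–455 nm, and maximum entropy retrieval assumes that the light collected there is coherent Raman signal interfering with a non-resonant background.

Could DAPI contribute? Its own C–H vibrations are negligible beside those of protein and DNA, but DNA-bound DAPI fluoresces with a peak near 460 nm, in the middle of your window. A focused, pulsed 55 mW pump can excite it by two-photon absorption. That emission will be strongest where DNA is most concentrated, matching your bright nuclei and brighter chromosomes, although denser material also gives more CARS.

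Cell-free buffer lacks this fluorescence, so normalisation won't remove it. The retrieval will treat it as CARS, distorting band amplitudes and baseline by different amounts at the two stages. Because the 2850 cm⁻¹ band is weak in chromatin, a modest baseline error could shift the ratio by a third.

You therefore shouldn't explain the difference as a change in chromatin composition, since DAPI fluorescence could account for some or all of it. Record stained nuclei with the Stokes beam blocked, where any remaining signal above background cannot be CARS. Then map unstained cells and add DAPI afterwards to identify their stage, or use a near-infrared pump such as 1064 nm. Only a difference that survives should be interpreted chemically.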